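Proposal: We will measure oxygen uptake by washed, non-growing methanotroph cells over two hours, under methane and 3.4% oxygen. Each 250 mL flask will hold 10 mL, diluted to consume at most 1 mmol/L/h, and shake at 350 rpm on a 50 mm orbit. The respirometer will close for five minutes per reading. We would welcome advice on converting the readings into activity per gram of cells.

Review: Repeatedly sealing off a lean gas supply gave me pause. When demand grows large against a reserve, it can erode the gradient that delivers it. That probably contributes to the hours-long shoulder in growing cultures on this gas, where readings below the plateau already reflect restricted uptake.

However, this requires demand to climb towards the flask's capacity, and your cells will not multiply. Their uptake stays far below a ceiling of about 14 mmol/L/h, and each closure removes only around 0.3% of the headspace oxygen. There is no approach to a plateau to be rounded.

Use the ordinary calculation. Average the steady readings after temperature equilibration, and divide by the dry biomass concentration to obtain mmol per gram per hour.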